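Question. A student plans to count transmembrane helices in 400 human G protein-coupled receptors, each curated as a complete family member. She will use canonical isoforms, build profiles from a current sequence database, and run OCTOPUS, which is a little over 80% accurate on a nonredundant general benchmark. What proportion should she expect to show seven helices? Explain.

Model answer. Fragments and nonmembers are the obvious worry, but curation has excluded them. What remains is that the quoted rate describes one population and is wanted for another. Rates depend on the makeup of the material, so a transferred rate pulls the forecast toward its origin. An egg allergen assay, for unknown reasons, recovers a smaller share from baked food at trace levels, so a concentrated reference overstates how much it detects.

Her reference is the benchmark, where each sequence type appears sparingly. Her receptors may repeat a troublesome type many times. Expecting 80% could therefore be optimistic, and make a shortfall look biological.

No dependable proportion follows from the benchmark, the profiles or the fold's familiarity. OCTOPUS can give seven for only about half of human receptors, although laboratories' experiences with predictors are mixed. She should remove signal peptides, fix the new N-termini as non-cytosolic, and measure several predictors on well-characterized members of each large subfamily. Her final counts should come from curated topology or an evidence-constrained consensus, with exceptions inspected individually.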